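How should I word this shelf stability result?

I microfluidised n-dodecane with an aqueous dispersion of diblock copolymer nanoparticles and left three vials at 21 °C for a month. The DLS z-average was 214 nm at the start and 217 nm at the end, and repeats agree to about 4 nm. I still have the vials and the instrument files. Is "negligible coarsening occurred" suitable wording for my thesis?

Numbers like yours arise when DLS collects light from every droplet size at once and reduces it to one average. That average can hold steady in a stable sample, but also while dodecane ripens and the distribution spreads. Why it misses this is unsettled, and the evidence covers only a few similar systems, so check yours.

First compare the polydispersities in your files. A clear rise indicates broadening.

Then use analytical centrifugation, which sorts droplets by size, on your vials and on a new batch followed weekly. Try 1% v/v, 2 mm cells and 500 to 4000 rpm in steps. Calculate d = √[18ηv/(Δρa)] from aqueous viscosity η, creaming velocity v, density difference Δρ and centrifugal acceleration a. Overlay the volume-weighted cumulative curves and look for a larger mean, a second population and especially a larger standard deviation, judged against replicate scatter.

With z-averages alone, say that they were constant within repeatability, but that this measure can miss ripening and the amount of coarsening is unknown.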